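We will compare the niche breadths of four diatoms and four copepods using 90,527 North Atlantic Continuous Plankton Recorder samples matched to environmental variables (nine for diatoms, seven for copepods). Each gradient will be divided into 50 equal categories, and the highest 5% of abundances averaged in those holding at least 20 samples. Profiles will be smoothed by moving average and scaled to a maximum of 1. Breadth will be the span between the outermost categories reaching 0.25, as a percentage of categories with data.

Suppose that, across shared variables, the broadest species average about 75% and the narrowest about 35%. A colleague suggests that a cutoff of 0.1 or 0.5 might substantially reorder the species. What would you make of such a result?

Changing the cutoff necessarily changes absolute breadth. For a Gaussian profile, the spans at 0.1, 0.25 and 0.5 are about 4.3, 3.3 and 2.4 standard deviations, so similarly shaped profiles scale together. Reordering requires different shapes, such as a narrow peak with a long shoulder, or a stray outer category crossing the threshold. Erasing a 40-point gap would take about 20 categories on a fully sampled gradient, sustained across variables. The sample minimum, smoothing and averaging across gradients make that unlikely, although broad species may bunch near 100% at the lowest cutoff.

Collection also does more than gather plankton. The coarse silk retains small diatoms less efficiently than large copepods, formalin preserves taxa unequally, and counting is categorical. However, scaling each profile to its own maximum cancels any constant species-specific loss. Clogging during blooms could flatten peaks somewhat, but is unlikely to create a twofold contrast in breadth.

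The result therefore supports a real difference in realised niche breadth over the sampled North Atlantic conditions. Cutoffs of 0.1 and 0.5 should widen and narrow the estimates respectively, perhaps swapping close neighbours while preserving the broad ordering. Recalculating at both and reporting rank correlations on the shared variables should answer the colleague.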